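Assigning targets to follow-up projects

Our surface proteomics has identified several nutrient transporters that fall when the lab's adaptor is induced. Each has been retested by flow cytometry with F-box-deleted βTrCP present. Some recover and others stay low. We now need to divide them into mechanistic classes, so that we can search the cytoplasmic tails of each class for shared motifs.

Most people would first label the unrescued transporters βTrCP-independent. That could corrupt the motif search, because the construct can rescue one dependent target and miss another regardless of dose. This is sparsely documented, so check each assignment as follows.

1. Make a βTrCP1/βTrCP2 double knockout and verify every allele, because either remaining paralog could mask dependence.
2. Build a stable add-back for each paralog. These expose clonal artifacts and any paralog preference.
3. Titrate each transporter, since abundance can alter apparent dependence. Include known dependent and insensitive controls to validate the lines.
4. Divide uninduced by induced surface signal within each line, so that baseline shifts cancel. One means no adaptor activity.
5. Repeat with the adaptor's ligase-binding mutant. Knockout should erase its difference from wild type, and add-back should restore it. Interpret any remainder cautiously, because the mutation may affect additional partners.
6. Class a transporter as dependent if its value approaches one in the knockout and recovers with add-back. Class it as independent only if downregulation holds while the dependent control is rescued.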